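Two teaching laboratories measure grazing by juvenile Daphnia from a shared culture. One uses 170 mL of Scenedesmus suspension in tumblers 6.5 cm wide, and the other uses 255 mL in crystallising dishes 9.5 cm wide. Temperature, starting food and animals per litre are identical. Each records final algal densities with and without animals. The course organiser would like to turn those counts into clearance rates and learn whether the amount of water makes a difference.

Let algae grow at rate k from density C0. After time t, controls reach Cc = C0 exp(kt). If N animals each clear F millilitres per hour from volume V, grazed vessels reach Cg = C0 exp(kt − FNt/V). Dividing and taking logarithms gives F = V ln(Cc/Cg)/(Nt).

The control cancels k, but anything acting on F survives. Shape acts on F, because Daphnia swim more slowly and clear less as r, water depth over diameter, increases, even with ample oxygen. Here r is 0.79 in the tumblers and 0.38 in the dishes. Shape alone should favour the dishes, and these counts cannot separate it from volume.

To separate them, fix r. A cylinder holds V = πD²h/4, and substituting h = rD yields D = (4V/(πr))^(1/3). Matching the dishes therefore requires rerunning the 170 mL assay in vessels 8.3 cm wide, alongside the dishes and with controls for each.

Depth still grows as the cube root of volume, and it remains untested whether fixing r is sufficient. Check by running both volumes at both ratios and testing their interaction.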